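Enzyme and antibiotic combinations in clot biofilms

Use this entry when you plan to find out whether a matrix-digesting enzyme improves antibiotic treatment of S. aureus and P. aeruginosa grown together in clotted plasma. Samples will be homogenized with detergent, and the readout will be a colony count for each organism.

1. Prepare untreated, enzyme-only, antibiotic-only and combination clots. DNase I, cellulase and α-amylase raise S. aureus counts here, so the last two arms alone can mislead.

2. Total each species per biofilm, including released cells washed free of drug. Rinsing removes survivors, and shrinking clots inflate per-gram values.

3. Record the enzyme-only shift without deducting it, because it may be real growth.

4. Before interpreting level or raised counts, check dispersal, since a whole clump makes only one colony. Treat halves of a washed, enzyme-free homogenate with enzyme or buffer, too briefly for growth, then inspect microscopically and plate.

5. If both have few clumps and count similarly, take increases as probably real. If clumps persist, try harsher dispersal.

6. If clumps shrink while counts rise, you are undercounting. First try a short digestion or gentle sonication of every arm's washed samples, confirming that dispersed cells stay viable.

7. Keep the enzyme if the combination clearly lowers totals below antibiotic alone. Reject it only on counts from equally dispersed suspensions.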